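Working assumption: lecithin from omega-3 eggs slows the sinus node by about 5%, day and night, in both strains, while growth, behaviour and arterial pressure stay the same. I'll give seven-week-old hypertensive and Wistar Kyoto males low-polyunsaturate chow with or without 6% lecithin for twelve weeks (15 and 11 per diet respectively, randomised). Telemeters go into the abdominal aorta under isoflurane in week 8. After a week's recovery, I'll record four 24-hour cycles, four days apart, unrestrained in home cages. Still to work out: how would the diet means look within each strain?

The rats will be about 16 to 19 weeks old during recording, so hypertension will be well established in the hypertensive strain. The isoflurane will be long gone, and any lingering effect of surgery is shared by both diets. The sinus node sets heart rate, so the assumed slowing should appear directly in the telemetry.

Could treated rats move more or less than controls, masking or mimicking that slowing? Activity does raise both rate and pressure, but it would have to differ consistently by diet, and behaviour is unchanged under my assumption. Randomisation spreads restless individuals between diets, and four full cycles average out bouts of movement, so activity only adds some scatter.

I'll average the cycles for each rat, keeping light and dark phases separate. With a between-rat standard deviation of roughly 15 beats/min, the standard error of a diet difference is about 5 to 6 beats/min at these group sizes, so a 5% fall will probably be detectable, though individual rats will overlap.

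Within each strain, mean heart rate should be about 15 to 18 beats/min lower on lecithin: roughly 285 against 300 by day and 342 against 360 at night, with exact baselines depending on strain. Body weight and activity should match between diets, as should mean arterial pressure, at roughly 140 to 160 mmHg in the hypertensive rats and 100 to 110 mmHg in the Wistar Kyoto rats.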